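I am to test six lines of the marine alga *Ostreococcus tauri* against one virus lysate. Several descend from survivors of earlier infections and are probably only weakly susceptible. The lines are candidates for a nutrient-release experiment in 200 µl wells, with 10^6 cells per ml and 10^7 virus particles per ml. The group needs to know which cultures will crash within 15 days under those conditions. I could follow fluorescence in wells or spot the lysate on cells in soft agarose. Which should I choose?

The weakly susceptible lines make me pause. With this alga and its type 2 viruses, such lines can be cleared in soft agarose yet show no lysis in liquid, for reasons nobody has established. If I were drawing up a host range, I would run both assays, because wells alone could miss up to about half of the plate positives on those hosts.

But what will my answer be used for? The group needs to know whether a liquid culture will crash at one specified dose, and I can measure exactly that. A line that clears on a plate but keeps growing in their wells is still a line that does not crash in their experiment. No plate result could change my answer, so the ordinary liquid test is enough.

1. I will grow the starters in the medium, light and temperature planned for the nutrient work, and use the same lysate.
2. For each line, I will set up three 200 µl cultures at 10^6 cells per ml with 10^7 virus particles per ml.
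3. I will put uninfected cultures of every line alongside them, so that I do not mistake poor growth for an effect of the virus.
4. I will follow chlorophyll fluorescence for the full 15 days.
5. I will read each whole curve against its controls. Lysis can be slow, and a collapse can be followed by regrowth, so neither an early reading nor the final one would do by itself.
6. I will report which lines crashed and when, together with the format and dose. For the others, I will write that no lysis was detected under these conditions.

That gives the group what it needs to choose its lines. I am going ahead with the wells alone.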